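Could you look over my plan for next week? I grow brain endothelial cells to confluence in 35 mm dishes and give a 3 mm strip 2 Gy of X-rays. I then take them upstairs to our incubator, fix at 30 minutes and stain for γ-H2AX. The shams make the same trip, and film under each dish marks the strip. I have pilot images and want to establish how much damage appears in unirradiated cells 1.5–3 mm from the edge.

Most people would subtract the shams and report the remainder. That probably underestimates the undisturbed response, because of the trip upstairs. Cells appear to relay and regenerate the signal, and carrying likely dilutes the local messengers sustaining that relay, even millimetres out. Your shams have no radiation-induced signal to lose, so they cannot correct this.

Keep the dishes warm and motionless in the irradiator until fixation, without changing the medium. In each distance bin, calculate 100 × positive nuclei / total nuclei and subtract the sham percentage.

If some dishes must travel, run carried and stationary groups, each with its own shams, and fix them all at 30 minutes. Your handling bias is the stationary excess minus the carried excess over 1.5–3 mm. Keep absolute values alongside any profiles normalised to the field border.

Evidence for this effect is thin and dilution is an inferred explanation, so measure the size in your own cells. Until then, label the pilot values as probable underestimates.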